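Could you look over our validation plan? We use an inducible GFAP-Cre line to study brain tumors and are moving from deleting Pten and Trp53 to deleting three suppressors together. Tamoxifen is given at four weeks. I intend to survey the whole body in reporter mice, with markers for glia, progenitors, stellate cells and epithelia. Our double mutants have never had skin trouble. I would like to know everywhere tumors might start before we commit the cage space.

Every marker you list comes from GFAP's expected expression, so labeled endothelium would go unrecognized. A GFAP-CreER driver can reach a small percentage of skin endothelial cells. Expect no vascular lesions from that in your double mutants, but a permissive third loss, such as Ptpn12, can make angiosarcoma almost inevitable.

Keep your regimen and add uninduced controls. Put CD31 in every panel, with PROX1 for lymphatics. Prioritize skin from the head, feet and perianal area, and take mediastinum too, however unlabeled they appear.

Spend most of your microscope time finding vessels and then checking their lining for reporter. Use ERG and optical stacks to exclude glia pressed against the wall. Report labeled over total endothelial cells for each site, sampling several mice. If none of N is labeled, your 95% ceiling is roughly 3/N.

If you find labeling, check current expression with Cre/CD31 staining and schedule inspections for dark skin lesions. This knowledge comes from a single, largely FVB line, so trust your own counts, and treat positives as a warning that tumors are possible.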